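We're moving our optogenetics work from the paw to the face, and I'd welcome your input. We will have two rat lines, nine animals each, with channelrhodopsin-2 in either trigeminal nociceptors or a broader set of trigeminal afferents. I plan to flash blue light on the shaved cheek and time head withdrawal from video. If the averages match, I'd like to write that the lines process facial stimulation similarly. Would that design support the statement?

Matching averages would support a statement about flashes only. In mouse hind paw assays, lines with similar pulse responses can diverge sharply under slow ramps, one withdrawing early and consistently and the other much later on some trials. That is known for the mouse paw, so treat your rats' ramp responses as unknown until measured.

Use a mounted, programmable source, acclimate the rats and stimulate when the head is still. Pilot the peak intensity and trial spacing for cheek skin. As starting values, find the 50% threshold with five 100 ms pulses at each of five intensities, then give three at each higher step. Add seven 15 s ramps per rat, with automatic timing and shutoff at withdrawal. Gradual light synchronizes spikes less and allows the opsin to desensitize, so it tests a different input.

For each waveform, plot cumulative latencies and calculate every rat's median and coefficient of variation (standard deviation divided by mean), which captures the inconsistency that averages hide. Compare nine rats against nine, and describe the lines as responding similarly only if both measures agree under both waveforms.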